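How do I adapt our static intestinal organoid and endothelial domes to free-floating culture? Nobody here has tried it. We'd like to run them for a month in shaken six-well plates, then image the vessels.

I'd make the domes as detached drops, let the cells settle in without shaking, then shake gently. Pipette 20 to 30 µL drops onto dimpled, sterilised Parafilm, keeping your usual cell density and about 80% final matrix, because drops can break easily even at 60%. Set them for 20 to 30 minutes at 37°C, then rinse four to six into each low-attachment well with 3 mL of medium.

After three to five static days, start at about 60 to 70 rpm, slowing down if edges fray. Keep your current co-culture medium, with fresh VEGF at around 50 ng/mL, and change it every two or three days using a pipette rather than the aspirator.

Lasting a month is the hard part. Endothelial networks often regress within two weeks, so add about one fibroblast or pericyte per five endothelial cells. Epithelial organoids also overgrow without passaging, so seed them sparsely. If the drops erode, try blending in 1 to 2 mg/mL collagen I, or fall back on attached domes on a slow rocker. Pilot one plate beside your static domes and fix a few weekly. If early cords are sparse, check the organoid surfaces in those samples before diluting the gel. With cerebral organoids, networks form there as the gel degrades, though intestinal ones may differ.

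For imaging, fix whole drops in warm 4% PFA for 30 to 60 minutes, adding 0.1% glutaraldehyde if the gel dissolves, though this raises background. Stain for CD31 and EpCAM for one to two days, clear in fructose-glycerol, and take confocal stacks with a spacer under the coverslip.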